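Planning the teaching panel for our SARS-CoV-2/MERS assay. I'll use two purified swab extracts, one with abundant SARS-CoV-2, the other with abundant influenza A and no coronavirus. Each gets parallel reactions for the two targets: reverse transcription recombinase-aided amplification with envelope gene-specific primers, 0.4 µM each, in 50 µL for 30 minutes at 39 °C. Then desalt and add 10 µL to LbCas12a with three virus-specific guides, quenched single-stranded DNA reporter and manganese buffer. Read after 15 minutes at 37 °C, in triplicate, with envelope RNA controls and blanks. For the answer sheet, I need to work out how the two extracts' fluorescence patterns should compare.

Could human or influenza RNA mask the target or trigger a false signal? Reporter cleavage requires amplified DNA that matches a guide, and unrelated RNA is very unlikely to satisfy both primer and guide recognition. Background RNA in a purified swab extract is also too modest to suppress an abundant target. The two coronavirus envelope sequences differ enough for specific primers and guides to distinguish them.

The answer sheet should show the SARS-CoV-2 extract fluorescing strongly in all three SARS-CoV-2 replicates and staying near blank in the MERS reactions. The influenza A extract should stay near blank for both targets. Each envelope RNA control should light up only its matching reaction.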